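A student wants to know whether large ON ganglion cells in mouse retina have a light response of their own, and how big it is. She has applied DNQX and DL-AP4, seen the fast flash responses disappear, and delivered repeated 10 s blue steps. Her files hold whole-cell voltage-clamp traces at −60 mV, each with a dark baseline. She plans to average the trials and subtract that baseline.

Begin with what reaches the electrode. Membrane current is I(t) = I_hold + I_syn(t) + I_mel(t) + noise.

An extracellular electrode registers an event only when the combined drive crosses spike threshold. Removing I_syn can therefore hide a small I_mel, which is why spike surveys benefit from an additional drug-free test with cone-matched spectra.

These traces were taken in voltage clamp, so no threshold stands between the current and the measurement. The ordinary analysis follows directly.

1. Blockade removes light-evoked I_syn, leaving I(t) = I_hold + I_mel(t) + noise.
2. The dark baseline estimates I_hold, so each trial gives ΔI = mean late-step current − mean baseline current.
3. Averaging n independent trials estimates I_mel, with standard error SD(ΔI)/√n.
4. A slow inward shift whose confidence interval excludes zero supports an intrinsic response, and mean ΔI gives its size.

She should proceed as planned. Detection of weak melanopsin responses varies between labs, so she should check her noise floor by applying the same calculation to stretches of darkness.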